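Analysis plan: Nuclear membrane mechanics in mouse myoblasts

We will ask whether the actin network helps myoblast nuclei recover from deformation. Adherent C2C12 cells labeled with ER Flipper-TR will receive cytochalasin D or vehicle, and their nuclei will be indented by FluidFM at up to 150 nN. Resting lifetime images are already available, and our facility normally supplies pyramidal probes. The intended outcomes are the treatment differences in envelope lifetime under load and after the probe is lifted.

We will use sharpened cylinders for the drug comparison and score withdrawal as an event of its own. Treating retraction as simple unloading can give the wrong sign. A pyramid leaving a deep indentation appears to strain the cell anew, raising envelope and ER lifetimes beyond their loaded values. Cylinders avoid this, confine more of the load to the contact site and can uncover actin effects missed with pyramids.

These expectations have limited support, from a single human line. A myoblast pilot will therefore establish the direction, size and duration of the response, using pyramids and cylinders of similar stiffness. The cylinders will have a 1 µm aperture and a 50° bevel.

We will first run a force series at an approach speed of 1 µm/s. We anticipate puncture near 10–50 nN for cylinders, possibly with a dip in envelope lifetime, and near 50–100 nN for pyramids, possibly without one. All 150 nN contacts will count as penetrating.

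Frames lasting 18–40 seconds will be collected before contact, across the hold, directly after retraction and roughly five minutes later. Hold length and retraction speed will be identical for all groups.

The envelope, ER and contact site will each be fitted by two-exponential reconvolution. The short component will be fixed within each image, and the long component, τ, will give two values per cell and region:

L = τ(indented) − τ(baseline).

W = τ(first after retraction) − τ(last in contact).

A positive W will not be fitted as passive relaxation. We will attribute it to withdrawal only if it exceeds drift in untouched myoblasts and creep in myoblasts left indented equally long.

Finally, we will compare L, W and the five-minute lifetime between treatments within each probe shape. A null result with pyramids will not rule out a role for actin. Because the dye reports lipid packing, mechanical interpretations will remain provisional.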